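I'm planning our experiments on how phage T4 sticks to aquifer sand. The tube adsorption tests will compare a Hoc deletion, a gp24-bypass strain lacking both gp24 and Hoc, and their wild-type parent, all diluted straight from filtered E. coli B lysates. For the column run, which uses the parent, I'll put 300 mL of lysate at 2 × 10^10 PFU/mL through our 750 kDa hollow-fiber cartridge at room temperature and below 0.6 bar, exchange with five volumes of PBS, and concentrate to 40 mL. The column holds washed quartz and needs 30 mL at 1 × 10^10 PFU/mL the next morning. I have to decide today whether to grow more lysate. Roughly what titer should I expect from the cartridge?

The cartridge receives 300 mL at 2 × 10^10 PFU/mL, which is 6 × 10^12 infectious particles. Perfect recovery in 40 mL would give 1.5 × 10^11 PFU/mL. The column needs 3 × 10^11 particles altogether, just five percent of the input, so on the arithmetic there is plenty.

For a properly run filtration to leave me short tomorrow, more than ninety-five percent would have to disappear. Passage through the membrane cannot plausibly do that, because T4 is about 90 by 200 nm, well above the pore size of a 750 kDa fiber. The most credible route would be phage becoming trapped with debris on the membrane, or suffering tail fiber damage during recirculation. But filtered lysate, low pressure and a concentration factor of only 7.5 make for mild conditions. I can see those losses taking a third or a half, but hardly nineteen parts in twenty.

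Osmotic shock can burst T4 heads, although it takes an abrupt fall from very concentrated salt. Gradual exchange from broth into PBS is nothing like that. Washing away magnesium should also be tolerable overnight at this ionic strength, and there is enough salt to make low-salt aggregation unlikely. A few hours at room temperature should cost little.

The gp24-bypass strain gives me brief pause, since altered capsid vertices could make it more fragile. However, both mutants are diluted straight from lysate for the tube tests. Only the wild-type parent goes through the pump, so their stability has no bearing on this yield.

I expect about 1 × 10^11 PFU/mL, with anything from 5 × 10^10 to 1.3 × 10^11 unsurprising, and I would not grow more lysate. I would plate the retentate today so that the morning's dilution, probably about tenfold, rests on a real count. The exact recovery is an estimate, but I am very confident there will be enough for the column.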